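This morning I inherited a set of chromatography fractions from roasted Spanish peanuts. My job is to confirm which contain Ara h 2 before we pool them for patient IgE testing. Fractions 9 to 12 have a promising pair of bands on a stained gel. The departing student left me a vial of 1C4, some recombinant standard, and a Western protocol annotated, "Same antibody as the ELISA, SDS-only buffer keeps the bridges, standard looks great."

What has this protocol actually been shown to detect? The note mentions only the standard, and 1C4 sees folded recombinant Ara h 2 with or without reductant. Natural protein from roasted peanuts can stay completely blank unless I reduce it. I could get a beautiful control and discard every good fraction. The bridges and the ELISA give me no reason to risk that.

So I will bring each aliquot to 75 mM DTT in SDS sample buffer, give it 10 minutes at 95 °C, and load 2 µg. After transfer to nitrocellulose, I will use 1C4 at 1:1,000, alkaline phosphatase anti-mouse at 1:5,000, and BCIP/NBT.

The evidence is narrow and nobody has established the mechanism, so I want to see this for myself. Unreduced portions of fraction 10 and the standard will go at the far end, and I will stain a twin gel.

I will pool the fractions whose reduced lanes show the isoform pair at about 16–18 kDa on the blot. An empty unreduced lane will not count against them, and I will not estimate yield from their darkness against the standard.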